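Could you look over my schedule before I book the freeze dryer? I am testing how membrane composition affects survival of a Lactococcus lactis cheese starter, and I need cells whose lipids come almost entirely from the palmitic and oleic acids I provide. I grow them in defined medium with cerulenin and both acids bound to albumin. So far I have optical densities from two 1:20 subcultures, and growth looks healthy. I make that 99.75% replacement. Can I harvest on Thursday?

Optical densities and dilution factors tell you how far the original molecules have been diluted, but they cannot reveal newly made ones. Your 99.75% is a best case that assumes an instant, complete block.

In Bacillus subtilis, clearance and adaptation can take five to eight such subcultures. The evidence is narrow, and residual synthesis is only a possible explanation, so reserve that much time and let your own measurements decide.

First, titrate your cerulenin batch to a dose that stops growth unless fatty acids are supplied, and prepare it fresh for each subculture. Each time, also inoculate a tube containing inhibitor but no fatty acids. Growth there means the block has failed, although a clear tube cannot exclude slow synthesis.

Most importantly, run fatty acid methyl esters by GC/MS from every subculture. Follow a native chain you do not feed, such as cis-vaccenate, on a column that separates it from oleate. Harvest once it is below your tolerance, and recheck the inhibitor if it levels off. Analyze the harvest too, because the cells choose their own ratio of chains.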